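Simulated digestion is meant to show how much of a drug stays in the gut's watery phase as its oily vehicle breaks down. With some formulations, that amount plunges within minutes and then partly recovers, possibly because early digestion products briefly overload the medium. A final sample understates the plunge. Whenever a system drifts back after a disturbance, what you find depends on when you arrive.

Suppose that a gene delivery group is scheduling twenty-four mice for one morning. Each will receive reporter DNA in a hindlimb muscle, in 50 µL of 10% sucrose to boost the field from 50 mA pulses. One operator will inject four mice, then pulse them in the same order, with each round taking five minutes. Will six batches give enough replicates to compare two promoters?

Batching puts a pause between creating a condition and using it, during which the condition can lapse. The injection corresponds to starting digestion, and the dip is in electrical conductance. Only while conductance is low does a set current yield a stronger field. Mouse muscle regains about 40% of the lost conductance within a minute and all of it by five, probably through ion entry and fluid dispersal. Both promoters would be tested with weakened delivery, however many mice were added.

The pharmacologist can simply take another sample, but this group needs a new timetable. Each mouse must be pulsed immediately after its own injection, because one minute's delay roughly halves expression. Ready the stimulator first, with about twice the baseline voltage available, and use needle-mounted electrodes. Keep the delay minimal and equal across animals, log it, and estimate replicate numbers from a pilot run that way.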